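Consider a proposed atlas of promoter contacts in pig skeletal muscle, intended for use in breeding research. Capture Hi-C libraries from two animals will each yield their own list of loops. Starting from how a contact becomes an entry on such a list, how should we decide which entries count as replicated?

Callers turn ligation counts into peaks assigned to fragments. In mice and humans, those assignments often shift slightly between replicates, so exact overlap understates reproducibility. It also depends on the caller, and higher needn't mean better. Labs' results differ, so check this risk in pigs.

Define G(w) as the share of exactly unmatched calls gaining a same-bait partner within distance w. Subtract G(w) for shuffled calls, preserving per-bait counts and bait distances. Begin at 20 kb, expecting partial recovery without single-enhancer resolution. If the difference is clearly positive, choose the smallest w retaining most of it. Otherwise, require identical fragments.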